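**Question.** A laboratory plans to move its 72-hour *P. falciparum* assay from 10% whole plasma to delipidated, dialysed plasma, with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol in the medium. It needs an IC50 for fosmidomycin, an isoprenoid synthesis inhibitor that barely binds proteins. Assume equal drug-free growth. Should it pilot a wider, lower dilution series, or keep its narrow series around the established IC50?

**Model answer.** A change in free drug concentration is unlikely to matter, since so little is bound.

However, the assay disables one process and scores only the net outcome, so a normally idle reserve can step in unnoticed. Deleting a bacterial defence against foreign DNA can similarly seem inconsequential when a previously silent nuclease takes over.

The parasite's reserve is the salvage of prenols from its surroundings. Untreated cells do not need it, so equal growth proves nothing about treated ones. The established IC50 includes this protection, and the old series could miss the new curve's low-dose plateau.

The laboratory should run the pilot. Whole plasma protects even at 10%, probably through geranylgeraniol, which the supplements do not replace. Taking a threefold drop as a rough planning figure, it should centre on one third of the established IC50, cover sixteenfold either side in twofold steps, and run donor-matched whole plasma simultaneously. The result should be labelled with its medium, since delipidated plasma, like lipid-rich albumin, still allows some salvage.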